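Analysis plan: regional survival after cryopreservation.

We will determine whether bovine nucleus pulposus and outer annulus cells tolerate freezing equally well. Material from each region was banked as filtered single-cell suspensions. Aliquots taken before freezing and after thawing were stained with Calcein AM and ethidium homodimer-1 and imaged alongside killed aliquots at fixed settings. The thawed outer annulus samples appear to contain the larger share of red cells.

A hasty report might dismiss the red annulus samples as a staining artifact. That artifact arises in tissue pieces, where dense matrix appears to keep Calcein AM from living cells while ethidium still labels dead ones. These cells were stained in suspension, with no such barrier, so no collagenase pretreatment is needed.

We will calculate viability as 100 × green/(green + red), subtract each thawed value from its prefreeze value, and compare regions within animals. A consistently larger decline in annulus cells will be interpreted as poorer freezing tolerance.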